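A feeding researcher naturally assumes that a rat's pause after eating reflects the meal just finished, and divides one by the other. But that sets baseline waiting and earlier leftovers to zero, so small meals get too much credit.

A food chemist using NMR allows one signal shape for each crystal form in fat, and finds a form that X-rays say is absent. Its term is probably mopping up what the other shapes can't describe. Both have locked a description in place and let the estimate take the consequences.

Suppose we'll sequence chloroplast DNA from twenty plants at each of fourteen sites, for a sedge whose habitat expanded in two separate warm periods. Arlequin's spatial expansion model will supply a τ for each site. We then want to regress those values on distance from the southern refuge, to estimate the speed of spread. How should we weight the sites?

Before weighting, notice that every input comes from a model with a preset number of episodes. Omit an episode and the estimates can change meaning. One expansion corresponds to one meal, or one shape, and τ bears the error. With mitochondrial data showing two nonzero peaks of pairwise differences, τ tends to follow the dominant peak while the fit can still pass. We should suspect that in chloroplasts too. Our slope could then join dates of different events, which no weighting repairs.

Check by plotting observed against fitted distributions at every site, and pooling sites without major barriers. If two peaks recur, or τ falls into two groups, simulate one and two expansions, 1,000 runs apiece. Regress only dates that you can attribute to the same expansion.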